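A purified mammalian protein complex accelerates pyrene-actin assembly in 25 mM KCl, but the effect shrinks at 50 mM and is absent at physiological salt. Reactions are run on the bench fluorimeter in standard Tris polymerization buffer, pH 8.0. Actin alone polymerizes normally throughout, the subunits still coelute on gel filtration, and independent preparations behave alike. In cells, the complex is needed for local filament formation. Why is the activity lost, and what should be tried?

Suspect the assay conditions first, since you have matched only the salt to cells. Salt screens electrostatic contacts with actin, whereas warmth and lower pH favour assembly and can restore activity, though not for every complex. Your controls argue against bad actin, disassembly or a faulty preparation.

Try 37 °C, pH 7.0 and 100 mM KCl together, which takes an afternoon. Use imidazole or HEPES adjusted at 37 °C, and prewarm the mixture and cuvette. Compare maximum slopes with matched actin controls, lowering actin if the lag gets too short. Keep your 25 mM reaction as a positive control. If activity returns, raise KCl toward 150 mM and test with profilin.

Otherwise, I would consider these causes, in order:

- An activator or modification is missing. Add candidates suggested by its localization, such as a GTP-loaded GTPase, binding partner or kinase.
- It needs high local concentration. Titrate up tenfold, then cluster it on beads or phosphoinositide liposomes. Rescue by extra complex suggests weak affinity.
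- The low-salt effect is nonspecific, since basic surfaces can nucleate actin. The complex may really recruit or activate another nucleator, so test it with Arp2/3 or a formin and profilin-actin.

If nothing helps, put coated beads in cell extract with labelled actin at physiological salt, alongside control beads. Assembly only in extract points to a missing factor, which mass spectrometry of the beads may identify.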